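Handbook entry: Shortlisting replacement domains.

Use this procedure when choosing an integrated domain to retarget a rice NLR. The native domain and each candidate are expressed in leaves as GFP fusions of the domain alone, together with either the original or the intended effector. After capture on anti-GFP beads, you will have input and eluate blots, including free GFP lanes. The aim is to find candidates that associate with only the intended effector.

1. Check what the bait contains. Full-length chimeras can retain the original effector through regions outside the swapped domain, and so need a domain-deleted control. These baits lack those regions, so read the blots normally.
2. Confirm inputs and bait capture, because missing protein also gives an empty lane.
3. Require clean free GFP lanes to exclude sticking to the tag or beads.
4. Shortlist candidates that recover only the intended effector, since these bands reflect association with the domain. Activation is tested later in the assembled receptor.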